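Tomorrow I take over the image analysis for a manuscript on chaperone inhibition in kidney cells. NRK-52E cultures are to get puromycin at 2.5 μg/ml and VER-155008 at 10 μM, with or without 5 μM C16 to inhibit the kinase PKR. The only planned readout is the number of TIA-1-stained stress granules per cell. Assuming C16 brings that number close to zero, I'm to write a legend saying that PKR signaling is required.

C16 at 5 μM in NRK-52E is what catches my eye. In these cells, that treatment blocks granules even though phosphorylation of eIF2α, PKR's route to stalling translation, doesn't decrease. It also pushes TIA-1 and HuR from the nucleus into the cytoplasm. So a zero count won't justify the legend, and the drug moves our chosen marker as well.

My main request will be lysates for phosphorylated and total eIF2α. I need stressed and unstressed cultures, each with C16 or vehicle, on the manuscript's schedule. For counting I'll ask for endogenous YB-1, which is mostly cytoplasmic already. With a HuR channel, I can divide mean intensity inside the nucleus by that in the cytoplasm and look for a decrease from the matched vehicle sample.

Missing granules with sustained phosphorylation will rule out my writing "reduced eIF2α signaling," however HuR behaves. We could then try less C16 while keeping PKR inhibited, though I don't know that it would help. Even if phosphorylation drops, I'll write "C16 blocks granule formation" and request a PKR knockdown before claiming more.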